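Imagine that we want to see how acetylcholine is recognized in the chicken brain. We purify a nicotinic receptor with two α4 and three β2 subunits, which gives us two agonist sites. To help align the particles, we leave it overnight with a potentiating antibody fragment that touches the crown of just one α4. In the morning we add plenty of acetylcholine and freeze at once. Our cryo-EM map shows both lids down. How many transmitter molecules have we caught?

Most of you will say two, since nothing covers either entrance. But think about what happened overnight. A potentiator favors the shape that agonist produces. By tilting the subunit it touches, it may lower a lid some distance away with nothing underneath. The acetylcholine then arrives at a shut door.

So ask who came first, and whose lid belongs to the touched subunit. Here we predict that the untouched α4 fills, while the touched one may stay empty.

To find out, refine without symmetry. Set the contour so that ligand is strong at the untouched site, then inspect its partner at that same level, making sure the side chains are equally sharp. Score lid position and ligand density separately.

Then repeat the preparation with acetylcholine first. If the missing ligand appears, you have support for kinetic exclusion. If it stays missing, consider competition, negative cooperativity or a locally blurry map.

We need that control because the idea rests on very little evidence, from a related receptor. And remember that an apparently vacant site may still be occupied in a few particles.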